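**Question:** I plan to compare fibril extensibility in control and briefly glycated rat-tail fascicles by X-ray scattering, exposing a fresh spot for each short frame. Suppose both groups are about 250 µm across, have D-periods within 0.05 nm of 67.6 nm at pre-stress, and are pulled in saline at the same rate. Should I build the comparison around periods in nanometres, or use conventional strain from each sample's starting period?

**Best answer:** Many people would worry about accumulating beam damage, but moving to a fresh spot each time deals with that.

The subtler issue is that you would be normalising, which misleads when the reference behaves differently from what the formula assumes. In RNA sequencing, for example, dividing all genes by one factor per sample can create correlations among genes that don't scale with it.

In tendon, the trouble requires the groups to start at different periods. Heavy methylglyoxal treatment can remove 1–2 nm, making fibrils seem to reach farther when they merely began shorter. Your groups would start at most 0.1 nm apart, which is negligible beside a native extension to yield of roughly 2.4 nm.

With matching starts, percentages and nanometres tell the same story. Use conventional strain, (D − D₀)/D₀, with each fascicle's own pre-stress period as D₀, and compare the groups at a consistently defined yield point.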